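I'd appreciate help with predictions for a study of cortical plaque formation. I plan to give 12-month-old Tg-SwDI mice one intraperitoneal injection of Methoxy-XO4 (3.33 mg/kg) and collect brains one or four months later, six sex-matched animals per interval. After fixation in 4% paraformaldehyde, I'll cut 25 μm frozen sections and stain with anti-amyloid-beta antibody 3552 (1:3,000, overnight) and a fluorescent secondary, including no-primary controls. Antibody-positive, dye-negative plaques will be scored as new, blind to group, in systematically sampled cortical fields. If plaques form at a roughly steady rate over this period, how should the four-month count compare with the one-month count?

I'll follow the label first. Methoxy-XO4 enters the brain, binds the fibrillar, β-sheet-rich amyloid present that day, and otherwise clears. The antibody arrives after sectioning and binds amyloid-beta whether it is compact or diffuse. So an antibody-only plaque is new only if it would have taken up dye had it existed at injection.

That is a reasonable assumption in a line dominated by dense-cored plaques, but Tg-SwDI mice are different. Their Dutch/Iowa mutant peptide forms fibrillar deposits mainly around microvessels, especially in the thalamus and subiculum, while cortical parenchymal deposits are largely diffuse. By 12 months, I would expect plenty of those, and most will bind the dye poorly or not at all. They will be scored as new however old they are.

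How much would that matter? If B is the unlabelled starting population and r is the monthly addition, I am comparing B + 4r with B + r. The ratio approaches four only when B is much smaller than r. Yet B represents many months of deposition. With, as a rough illustration, six to nine months' worth already present, the ratio is only about 1.3 to 1.4, and merging of diffuse patches could reduce it further.

I also wonder about dye loss over four months, but it persists well in compact amyloid, so that is minor beside deposits that never bound it. No-primary controls will reveal neither problem, because the antibody staining is real.

I therefore expect high counts at both intervals, with the four-month count only modestly greater, perhaps indistinguishably so with six mice, rather than fourfold greater. I would add a group collected one day after injection to measure the starting population. To date individual cortical plaques this way, I would use a dense-core line such as APPPS1.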